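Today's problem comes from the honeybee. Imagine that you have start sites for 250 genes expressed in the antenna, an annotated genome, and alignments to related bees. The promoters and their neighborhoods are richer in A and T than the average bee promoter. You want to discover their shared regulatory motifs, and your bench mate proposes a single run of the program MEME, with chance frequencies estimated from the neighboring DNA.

That estimate is called the background, and it can decide what you find. In AT-rich mouse olfactory receptor promoters, MEME misses the real, AT-rich homeodomain motif with a local background and finds homeodomain-like motifs with a genome-wide promoter background. Whether bees share the problem is unsettled. If they do, your single run could omit a real motif without any warning, so you will use both backgrounds.

Begin with the 200 bases upstream of each start site. Drop near-duplicates and set some promoters aside. Build a second-order Markov background, which predicts each base from the previous two, from a few kilobases around the start sites. Build another from 1-kb promoters across the bee genome. Run searches that differ only in that file, and keep both outputs, because a switch can also cost you something. In the mouse promoters, another program, MotifSampler, gains the homeodomain motif but loses the dominant GC-rich one with an intergenic background.

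Next, mask the dominant motif and TATA boxes and search again. Under the mouse local background, this rescues the homeodomain motif in MotifSampler but not in MEME, so masking cannot replace the second background.

Now compare. If the searches agree and known motifs appear, keep the local background. If known motifs are missing everywhere, scan with their binding matrices. Compare counts with the adjacent 200 bases and with 10,000 shuffles that preserve dinucleotide frequencies, compare site conservation with other promoter bases, and correct for the number of matrices. Plot positions too, since a sharp cluster can reveal what those tests miss.

Finally, suppose the genome-wide background gives you an extra AT-rich motif. Repeat that search on a few dinucleotide shuffles of your promoters. If the motif scores as well there, the search gives you no evidence for it. If it beats them, test its conservation, or compare the reserved promoters with their own shuffles. Accept it only when that confirmation succeeds.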